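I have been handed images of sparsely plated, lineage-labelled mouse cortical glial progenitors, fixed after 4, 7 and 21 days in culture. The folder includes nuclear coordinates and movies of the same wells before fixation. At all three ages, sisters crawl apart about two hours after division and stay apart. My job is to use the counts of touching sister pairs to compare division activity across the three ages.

I first need to know whether a touching pair represents the same span of time in every sample. That fails when sisters separate more slowly with age. In developing mouse cortex, for instance, about a fifth of labelled astrocytes still sit in doublets at three weeks, apparently stalled, although proliferation has almost finished.

Here the movies settle the matter. Pairs last about two hours at every age, including the oldest, so there is no lingering population to inflate the late counts. I can read pair frequency as recent division and proceed with the requested comparison.

I will count sisters whose nuclei are closer than one mean nuclear diameter, applying the same rule throughout. For each well, I will divide the number of pairs by the number of labelled cells. Each pair represents one division, so dividing again by two hours gives an approximate rate per cell per hour.

Then I will plot the values by age, showing variation between independent cultures. If pairs become rarer, I will report that division has declined.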